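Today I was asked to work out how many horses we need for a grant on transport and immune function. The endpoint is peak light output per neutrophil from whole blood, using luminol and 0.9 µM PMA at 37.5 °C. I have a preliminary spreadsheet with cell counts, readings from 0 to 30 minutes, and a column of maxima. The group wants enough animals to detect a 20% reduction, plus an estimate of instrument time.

Before I take a variance from that column, I need to know whether it contains real peaks. Equine blood under these conditions should crest at roughly 50–60 minutes, well beyond the 10–15 familiar from several other mammals. If the maxima sit at minute 25 or 30, they are probably points on an upward slope. Their spread would mix speed with strength, and I would be powering the grant for the wrong quantity. I cannot recover the missing peaks by extrapolation.

I will request new preliminary runs, measured every 5 minutes for no less than 90. Evidence for the late peak is slim, so I want to see our own curves descend, with extra time added if they do not.

Then I will divide by neutrophil count and take the mean and standard deviation of the true peaks. For two independent groups, 80% power and a two-sided 5% test, I need approximately 16 × (SD/difference)² horses per group, where the difference is 0.2 times the mean. Provisionally, I will budget two instrument hours per batch.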